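It is easy to conclude that an antibody targets a hole in HIV's sugar coat if filling the hole stops it working. Yet one mutation used for this also blocks antibodies against the site next door, so responses to the hole are overcounted. An intervention can reach further than its name suggests.

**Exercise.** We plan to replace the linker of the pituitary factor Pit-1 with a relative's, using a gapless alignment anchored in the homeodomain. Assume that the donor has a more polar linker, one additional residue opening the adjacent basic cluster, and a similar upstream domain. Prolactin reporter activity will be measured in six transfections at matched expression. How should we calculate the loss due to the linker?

**Solution.** The calculation assumes one change, but this boundary touches a neighbouring element, whose disturbance would be counted too. The linker corresponds to the hole, and the cluster to the site next door. The alignment imports a cluster residue, so subtracting chimera from wild type may overstate the linker's share. In Oct4, such a residue appears to convert partial activity into none. For Pit-1, this needs checking.

First realign the clusters as complete units, opening a gap inside the shorter. Build a second chimera that leaves the donor just before its cluster and retains all of Pit-1's, accepting the altered length. Include both chimeras in every transfection, subtract the empty-vector signal, and express each as a fraction of wild type. Report only the loss they share as due to the linker.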